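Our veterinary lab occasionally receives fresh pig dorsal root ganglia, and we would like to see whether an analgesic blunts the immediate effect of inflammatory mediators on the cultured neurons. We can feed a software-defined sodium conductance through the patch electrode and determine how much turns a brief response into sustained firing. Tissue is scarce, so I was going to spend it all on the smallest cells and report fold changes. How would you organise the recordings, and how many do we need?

**Best answer:** Acute inflammation tends to bring this threshold down to a similar low level whatever the cell's size, so the change you can see depends mainly on where the cell began. Small neurons begin low. Medium–large ones begin about twice as high and can give several times the absolute drop. Your scarce tissue is probably better spent on them.

That pattern has limited support and may differ in pigs. The usual 30 µm boundary is species dependent, so start with a vehicle pilot across sizes, plotting baseline and drop against diameter. Repeat some measurements without mediators to estimate drift. Then work as follows.

1. Enrol cells above your chosen boundary that respond transiently but become repetitive with extra conductance. Expect to lose some to clamp instability, and do not pool them with small cells.
2. Use one temperature and one set of channel kinetics, such as a NaV1.3-like model. Offset mediator depolarisation so that every test starts from −65 mV.
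3. Determine rheobase to 50 pA with steps lasting two seconds. Add conductance gradually, redetermining rheobase as you go, until a rheobasic step produces over three spikes. Normalise that conductance to capacitance to get g*.
4. Apply the mediators and retest that neuron at its new rheobase. Enter zero if it now needs no added conductance.
5. Analyse Δ, the baseline g* minus the exposed g*, in a model containing treatment and baseline. Drop the fold changes, since taking their logarithms would discard the cells that reach zero.

Do not screen out cells for steady rheobase or input resistance, as their g* may still have dropped.

You need roughly 16 × (SD/(fΔ))² neurons per arm for 80% power at 5% significance, with f the proportion of the shift prevented. If your pilot SD is half of Δ, detecting 50% protection takes 16 per arm.

If the analgesic's target exists only in small neurons, stay with them and use more cells or a different readout.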